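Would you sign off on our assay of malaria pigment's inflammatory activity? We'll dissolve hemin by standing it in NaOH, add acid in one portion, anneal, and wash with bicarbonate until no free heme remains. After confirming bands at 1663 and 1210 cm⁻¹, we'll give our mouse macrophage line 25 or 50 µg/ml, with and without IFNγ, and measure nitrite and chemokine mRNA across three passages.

Leftover soluble heme would ordinarily be my first question, but your washing deals with it.

What I don't see is any check on physical form. An identity test can pass a powder whether it is coarse or fine, although the area available to cells in a given mass may differ enormously.

Here the spectrum is that test, and unstirred dissolution followed by sudden acidification pushes you towards nanocrystal aggregates. Clumping doesn't make them behave like large crystals. Expect more chemokine mRNA than parasite-sized synthetic crystals would induce, and a nitric oxide boost near threefold instead of twofold at 50 µg/ml. Extra surface is the probable reason. You would be crediting malaria pigment with a number partly set by your mixing.

Please bring crystal size under control first. Stir gently for 30 minutes to dissolve, continue through a 20-minute dropwise addition of propionic acid to pH 4, then anneal undisturbed for 18 hours at 70°C. Image every batch by scanning electron microscopy and reject any that isn't uniformly 0.8–1.0 µm. None of this shows that your original powder would overestimate natural pigment, which can be more stimulatory than acid-precipitated hemozoin. To learn which way your substitute errs, add natural pigment to the same plates at matched heme doses.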